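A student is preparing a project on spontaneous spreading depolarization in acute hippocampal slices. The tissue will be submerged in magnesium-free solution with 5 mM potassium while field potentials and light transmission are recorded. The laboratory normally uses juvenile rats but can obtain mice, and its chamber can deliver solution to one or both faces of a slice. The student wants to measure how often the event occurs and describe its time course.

Use mouse slices with solution flowing over both faces. The following questions explain that choice and how to carry it through.

**Question 1. Why not use the laboratory's usual animals?**

Excitable young tissue seems a natural source of spreading depolarization (SD), but the outcome depends mainly on species and chamber. Submerged rat slices yield seizure-like events (SLEs) about 75% of the time and hardly any SD, even with juvenile tissue and dual superfusion. Mouse slices yield SD about 80% of the time with dual superfusion and about 20% without it. Better preserved circuitry and oxygenation may explain these differences, but neither is proven. A student restricted to rats should use a true interface chamber, trigger SD with focal potassium, or study SLEs instead.

**Question 2. How should the events be recorded and distinguished?**

Superfuse 350 μm horizontal slices at 5–7 mL/min and 32°C. Place the electrode in CA3, since CA1 misses about half of mouse SDs. Continue for an hour, as activity typically takes some 35 minutes to begin.

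The opening bursts look alike, so judge by DC shift and optical spread. A mouse SLE is a train above 1 Hz lasting roughly 40 seconds, with a shift near −0.7 mV and a nearly simultaneous 2–4% rise in transmission across subfields. SD has a shift near −3 mV and a 13–18% rise travelling at 3–4 mm/min. Derive thresholds from the recordings themselves. Log both events for each slice, because slices with SD tend to have fewer SLEs.

**Question 3. What if no SD appears?**

Verify the rig with dual-superfused mouse slices before interpreting an absence in rats. Then report the approximate 95% upper limit, 3/n. For thirty negative slices that would be 10%, or higher if results cluster by animal. The expected rates come largely from one laboratory and may vary with strain and scoring, so check them in a pilot. They do not cover focal triggering or oxygen–glucose deprivation.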